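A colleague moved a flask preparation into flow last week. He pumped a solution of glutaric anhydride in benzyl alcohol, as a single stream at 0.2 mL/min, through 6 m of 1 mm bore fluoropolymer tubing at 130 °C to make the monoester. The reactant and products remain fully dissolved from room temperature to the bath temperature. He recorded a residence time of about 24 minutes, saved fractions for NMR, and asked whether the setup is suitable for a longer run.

His single-stream setup is suitable. Hot benzyl alcohol mixtures cause trouble in narrow tubing when they generate solids, as in ceria synthesis. In that case, feeding water alongside and letting it boil appears to push the reacting droplets through and prevent a plug. Here everything stays dissolved, including on cooling, so there is no solid to accumulate. Adding water would only hydrolyze some of his anhydride and complicate the workup.

His timing is also sound. The solvent is far below its boiling point of about 205 °C, and opening the anhydride releases no gas. The coil volume, πr²L, is about 4.7 mL, and dividing by 0.2 mL/min gives roughly 24 minutes. That is a mean value, because liquid near the wall moves more slowly than liquid at the center.

He should verify the pump rate, discard about three coil volumes at startup, and measure conversion by NMR in consecutive fractions. If conversion is steady and adequate, he can proceed with the longer run on the same equipment.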